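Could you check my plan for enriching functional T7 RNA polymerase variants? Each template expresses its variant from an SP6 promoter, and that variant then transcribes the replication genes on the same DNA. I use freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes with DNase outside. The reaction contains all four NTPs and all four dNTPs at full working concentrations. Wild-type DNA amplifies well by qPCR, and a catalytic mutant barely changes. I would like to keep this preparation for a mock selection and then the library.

Every liposome already receives all the nucleotides it needs, so a successful variant's advantage lies in the transcripts and proteins it makes. Those are too large to cross an intact bilayer. Feeding between vesicles becomes a concern when replication depends on a small product, such as a missing nucleotide made by an encoded kinase. That would call for about 30 mol% cholesterol and a test of separately loaded populations mixed together. Your selection has no such product, so keep your membrane and proceed.

Premix wild-type and mutant DNA at a known ratio, and encapsulate it at a concentration that leaves most occupied vesicles with one template. Incubate replicates with external DNase as usual. Measure both templates by specific qPCR, and calculate each fold increase as E^(Ct_start − Ct_end), where E is the assay's factor per cycle. Divide the wild-type increase by the mutant increase to obtain enrichment.

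If enrichment is poor, lower the DNA concentration, because mutants sharing a vesicle with wild type can use its proteins. Then run the library, using that enrichment to estimate the number of rounds.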